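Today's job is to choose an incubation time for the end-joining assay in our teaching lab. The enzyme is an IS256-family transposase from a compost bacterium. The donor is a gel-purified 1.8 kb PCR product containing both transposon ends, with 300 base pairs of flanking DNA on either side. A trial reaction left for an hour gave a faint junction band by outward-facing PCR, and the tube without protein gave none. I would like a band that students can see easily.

End joining by a copy-out/paste-in transposase can depend on donor topology, and a supercoiled plasmid may yield nothing even when the protein is active. With such a plasmid, I would cut the backbone before adding enzyme. My donor, however, is a PCR product, so it is already linear and holds no supercoils. I can use it as it is and run an ordinary time course. I will stop samples at intervals, amplify them identically beside a control without protein, and choose the earliest time that gives a clear band.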